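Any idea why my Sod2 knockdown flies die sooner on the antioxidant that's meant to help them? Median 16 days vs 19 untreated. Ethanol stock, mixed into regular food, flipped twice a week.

My first suspect is the ethanol, especially if your untreated food contains none. Sod2 knockdown flies have little tolerance for extra oxidative stress, and ethanol metabolism adds to it. Concentrate the stock so that final ethanol is 0.5% or less, match it in the controls, and let the vials dry for several hours before use. If your controls already get the same ethanol, dose becomes the best bet.

Many antioxidants turn toxic or pro-oxidant at high concentrations, and a dose that suits wild types may be too much for these flies. Try a third and a tenth of what you use now. High doses can also taste bad enough to reduce feeding, which you can check in an afternoon by adding 1% blue food dye and comparing abdomens.

The other likely cause is the compound degrading in hot food or during three to four days in the vial. Ascorbate and many polyphenols generate peroxide as they oxidise. Add fresh stock once the food is below 50°C, store it cold and dark for no more than a week, and flip every two days.

You can separate these in one run with plain food, ethanol alone and the three doses, all flipped every two days, plus your current dose and its ethanol control flipped twice weekly. Early deaths on ethanol alone implicate the solvent, deaths that rise with dose implicate the compound, and harm only with slower flipping points to ageing food. Aim for five vials of 20 flies per group, with sexes separate, and score daily. A three day difference can come from vial variation, so check that it holds across vials. Keep CO2 brief when sorting, as these flies are fragile.

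If no dose helps, check your food for the preservative nipagin (Tegosept). It can stress mitochondria, and together with a mildly toxic supplement it might cancel a benefit, even though every group eats it. To find out, compare antioxidant and ethanol alone on fresh food with and without nipagin, in knockdowns and healthy controls, watching for mould.

The compound may also not reach the mitochondrial matrix, where Sod2 works. MitoTEMPO would be a sensible next choice, as it targets mitochondria and dissolves in water.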